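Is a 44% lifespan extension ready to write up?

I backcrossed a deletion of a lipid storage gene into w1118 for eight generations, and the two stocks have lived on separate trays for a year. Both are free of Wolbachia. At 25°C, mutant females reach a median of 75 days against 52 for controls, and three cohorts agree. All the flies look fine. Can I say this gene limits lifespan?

Best answer: Not yet. Healthy wild types can reach 70–90 days, depending on diet, sex and background, so your 52 is the number to explain. Nora virus is common, often symptomless, and passed through feces. An infected control can make an ordinary mutant look 30–60% longer-lived, and neither backcrossing nor repetition excludes it.

Test both stocks by RT-qPCR, using flies at least three weeks old, a positive control and a host reference gene. If either is positive, soak embryos of both in 3% bleach for three minutes, then rinse twice in distilled water, one minute each. Let bacteria return from fresh food. Never seed vials with feces from untested flies, which could undo the cleaning.

Allow two generations, retest, and run three new cohorts beside a second wild type. Flip clean flies separately and test old ones from every cohort, because reinfection is easy.

If w1118 catches up, your original result does not support the claim. If the gap holds, try genetic rescue. Evidence on the size of Nora's effect is limited, so let this repeat decide.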